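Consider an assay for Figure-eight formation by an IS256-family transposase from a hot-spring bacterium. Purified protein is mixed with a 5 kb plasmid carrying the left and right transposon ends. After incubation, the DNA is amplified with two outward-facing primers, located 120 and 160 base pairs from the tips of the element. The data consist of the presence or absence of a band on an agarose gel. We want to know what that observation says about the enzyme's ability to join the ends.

Joining one strand of the two ends creates a continuous template between the primers. Its length is 120 + 160 + s, where s is the spacer taken from the attacked end's flank. For a spacer of 6–8 base pairs, the product is 286–288 base pairs.

Let N be the number of donors sampled, f the fraction joined, and A the amplification factor. A band appears when N × f × A exceeds the detection threshold. Since f is small, PCR is needed. Crucially, f depends on both the enzyme and the donor's topology during incubation. Supercoiling can push f below detection for an enzyme that works on linear DNA, so a blank with native plasmid does not establish inactivity. Integration has its own dependence and may favor supercoiling, so it cannot predict f.

The procedure follows from these terms.

1. To give f its best chance, make one backbone cut before adding protein, retaining both ends and flanks. A cut made afterward can alter only A.
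2. To isolate topology, hold N constant between this main reaction and a supercoiled comparison. Test this before metals or temperature.
3. To avoid losing enzyme to aggregation, begin below 1 micromolar. Choose the incubation from a time course.
4. To equalize A, linearize the comparison after stopping it, then amplify both.
5. To expose signal unrelated to joining, include one-ended linear donor and an inactive-enzyme or no-protein reaction.
6. To verify the template, clone the band and sequence a few dozen colonies, since many may be other products. Assign each spacer to a flank to learn which end was attacked.
7. If everything is blank, test the protein separately with supercoiled target and precleaved ends containing the complete subterminal binding site.

A threshold observation cannot give a ratio of f values, and the linear preference rests on such observations for a single enzyme and donor. Quantitative PCR of linear, supercoiled and relaxed circular donors supplies that ratio and separates relaxation from the effect of free DNA ends.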